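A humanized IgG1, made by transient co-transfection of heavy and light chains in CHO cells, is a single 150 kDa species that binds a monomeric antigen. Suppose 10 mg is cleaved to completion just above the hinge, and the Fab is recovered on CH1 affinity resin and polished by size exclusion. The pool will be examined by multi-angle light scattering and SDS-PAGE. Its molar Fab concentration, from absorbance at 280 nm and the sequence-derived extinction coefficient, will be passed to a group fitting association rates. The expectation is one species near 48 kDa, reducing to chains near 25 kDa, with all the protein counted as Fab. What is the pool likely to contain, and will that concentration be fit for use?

Let's follow what is in the tube. Cutting above the hinge leaves the inter-heavy-chain disulfides with the Fc, so each IgG gives two separate Fabs and one Fc. Ten milligrams should yield about 6.4 mg of Fab before losses. Since cleavage is complete, intact and singly cut antibody aren't a concern, and that cut position doesn't make F(ab')2.

Fc is the first thing I'd wonder about, because it is around 50 kDa and reduces to chains not far from 25 kDa. Size exclusion would barely separate it, and light scattering could miss it. But it has no CH1 domain, so it should wash through the affinity column, as should the protease.

What else could pass for Fab? Co-transfected cells can secrete excess light chain as dimers, which would be about 46 kDa, reduce to about 23 kDa and absorb at 280 nm. Those would inflate the concentration while looking right in both checks. But your starting material is a single 150 kDa species, and light-chain dimers also lack CH1, so there are two reasons they shouldn't reach the pool. Heavy-chain fragments without a partner would carry CH1, but they have no evident source in a digest of assembled IgG, and size exclusion should remove any aggregates.

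Then does a mole of Fab mean a mole of binding sites? There is only one heavy chain and one light chain, so there are no alternative pairings. The parent binds antigen, and the cut is far from the variable domains. The active fraction hasn't been measured, but nothing in this route should create a substantial inactive population. A monovalent Fab and a monomeric antigen also suit a one-to-one fit.

That leaves the absorbance conversion. A coefficient calculated from the Fab sequence is typically good to around 5%. The fitted association constant scales inversely with the assumed concentration, so it would inherit an error of about that size, which is ordinary for a kinetic measurement.

So I expect the pool to be essentially all monomeric Fab, near 48 kDa and reducing to light chain and Fd near 25 kDa. Its concentration should be fit for the association-rate work, and I'd go ahead as you've planned.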